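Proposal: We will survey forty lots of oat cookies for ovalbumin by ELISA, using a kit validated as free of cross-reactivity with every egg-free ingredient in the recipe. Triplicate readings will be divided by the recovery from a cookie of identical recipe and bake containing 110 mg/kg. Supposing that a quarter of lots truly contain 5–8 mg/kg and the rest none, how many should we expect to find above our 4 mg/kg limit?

Review: False positives from other ingredients are the usual objection, but the kit's validation covers those.

My concern is that the calibration comes from specimens unlike those to be classified. A rule obtained that way builds in the response of its original subjects, and conceals any difference in the new ones. A heating chamber set to give one mouse strain a safe fever, for instance, can overheat another strain, so each needs its own calibration.

Here the two populations are heavily and lightly contaminated cookies. Ovalbumin recovery can be about 80% in the former and 35–40% in the latter, with identical baking and closely agreeing replicates. This is an unexplained observation from one kit and recipe, but if it holds here, lots containing 5–8 mg/kg will be reported at roughly 2.5–4.5. You should find ten failures, and might find only a few, concluding that the line is largely under control.

Please budget for references around the limit. Blend a diluted egg premix into the dough to give 0, 2, 4, 8 and 20 mg/kg, calculated from finished mass. Extract each several times alongside the survey lots, and interpolate content from the bracketing readings. Verify the curve with an independent batch at 4 mg/kg before counting any lot as compliant.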